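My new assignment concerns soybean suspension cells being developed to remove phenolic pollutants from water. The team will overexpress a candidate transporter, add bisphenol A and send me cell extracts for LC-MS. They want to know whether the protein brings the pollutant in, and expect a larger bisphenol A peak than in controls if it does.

Comparing parent peaks is the obvious start, but plant cells can store phenolics as glycosides. With fraxetin in tobacco cells, the exporter NtPDR3 can raise the free compound while glycosides fall about fivefold. That warrants checking here.

I'll compare fed and unfed cells for conjugates, total all forms in cells and medium, and check recovery against the dose. A lower cellular share with more outside would suggest export, which reduced release after silencing would strengthen. I'm requesting the medium too, and will judge direction from the totals.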